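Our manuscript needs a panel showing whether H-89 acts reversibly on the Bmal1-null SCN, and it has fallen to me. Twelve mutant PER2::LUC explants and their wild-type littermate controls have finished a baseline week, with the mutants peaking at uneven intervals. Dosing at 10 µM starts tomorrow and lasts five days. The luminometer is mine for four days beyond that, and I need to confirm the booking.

Four days will cover only the first washout, and I need two. After this much H-89, I should expect the littermates to resume immediately and nearly all the mutants to stay arrhythmic until their medium is changed again. My panel could make a reversible drug look irreversible. Nobody knows whether traces of inhibitor linger or the network needs another push from fresh medium.

I will ask for twelve days after dosing ends. On day zero, each insert goes into a new sealed dish with 1.2 mL of warm, drug-free medium and 0.1 mM luciferin, at 36 °C. On day five I repeat that, leaving seven days to watch. The gap is a judgment call, since the evidence is sparse.

Littermates and vehicle controls get both moves. I will also keep a few mutants in renewed H-89 at each move to test the effect of handling.

For scoring, I want several detrended peaks spaced roughly as they were in that explant before dosing. The panel will mark both changes and give the share recovering after each.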